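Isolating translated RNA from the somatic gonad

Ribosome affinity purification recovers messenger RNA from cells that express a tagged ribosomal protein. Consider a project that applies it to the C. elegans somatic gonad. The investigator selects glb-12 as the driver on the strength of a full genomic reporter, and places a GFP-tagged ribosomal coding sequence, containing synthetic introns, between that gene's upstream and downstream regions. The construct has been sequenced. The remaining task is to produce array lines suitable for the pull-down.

A pull-down reports on whichever cells make the tag, and this construct alone will not supply it to the intended ones. Somatic gonad expression from the glb-12 flanks depends on the gene's own introns. Synthetic introns raise general expression but leave that requirement unmet, so RNA from other cells could be mislabeled as gonadal. The remedy is to inject the native introns as separate fragments, which requires no new cloning.

1. Establish what the reference reporter contained. Here it included the whole gene, so its pattern cannot be credited to the flanks alone.
2. Prepare three short, purified PCR products from genomic DNA. One covers intron 1, another covers introns 2 and 3, and the last covers intron 4. With an untested driver gene, begin with every intron.
3. Combine each product at 2–6 ng/µL with the construct and a marker, such as myo-2p::mCherry at 2.5 ng/µL. Rescue and enzyme constructs are used at 25 ng/µL and sensors at 50 ng/µL, so the lower amount is a reasonable starting point for a tagged cellular protein. Reduce any carrier to allow for the fragments.
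4. Add the same fragments to every construct that has these flanks without the native introns, including a GFP-only background control.
5. Before growing large cultures, examine at least ten animals from several lines. Compare them with the genomic reporter and with lines lacking fragments, and choose lines by GFP in the somatic gonad. Expect mosaicism, and note other expressing tissues, since they will also contribute RNA.

The fragments are thought to act by joining the construct in a single array. Neither this mechanism nor the relevant intron has been established, and the effect is unquantified, which makes the imaging step essential. The approach is known to work with linear PCR constructs, so a poorly expressing plasmid should be replaced with a linear cassette or rebuilt to contain the introns. A single-copy transgene must carry them within the inserted DNA.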